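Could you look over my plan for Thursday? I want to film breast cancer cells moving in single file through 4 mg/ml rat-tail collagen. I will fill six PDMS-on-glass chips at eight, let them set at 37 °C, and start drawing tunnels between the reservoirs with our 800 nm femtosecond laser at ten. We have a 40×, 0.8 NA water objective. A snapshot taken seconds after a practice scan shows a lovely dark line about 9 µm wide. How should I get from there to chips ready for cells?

Most people would do just what you propose, writing as soon as the collagen is solid and trusting the first picture. Unfortunately, that could cost you all six chips. The laser opens each tunnel with a bubble, and newly set collagen closes again when the bubble collapses. Your snapshot probably shows gas, which can linger for anything from tens of seconds to two hours.

The change that matters is to cast on Wednesday.

1. Prepare the glass and PDMS with aminosilane and then glutaraldehyde so that the collagen stays attached.
2. Have the gels set by ten on Wednesday, including a spare, and leave them hydrated for about 24 hours. The network probably strengthens during this time, although neither that explanation nor the shortest adequate wait is established.
3. On Thursday, calibrate on the spare, starting at 1.2–1.4 W with your objective. Dose follows power divided by scan speed, so slow the scan until bubbles form. Find a setting that leaves about 8 µm after they vanish. Do this for every depth you need, as deeper tunnels tend to be thinner.
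4. Write the six chips and wait until no gas remains.
5. Take confocal reflectance cross-sections, then run 0.5 µm fluorescent beads from one reservoir to the other. If a chip has closed tunnels, look up when it was cast before you suspect clogging or apply more pressure.
6. Seed the chips that pass. Cells would block the beads, so keep to this order.

You may need to tune the width for your cell line. Tighter tunnels discourage entry, whereas 12 µm ones connect more reliably but let cells crowd in side by side.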